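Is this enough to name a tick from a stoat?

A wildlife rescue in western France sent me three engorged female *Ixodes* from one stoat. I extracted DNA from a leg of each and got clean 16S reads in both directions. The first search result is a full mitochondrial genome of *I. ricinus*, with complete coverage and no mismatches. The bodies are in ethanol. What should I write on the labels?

Write a provisional name for now. You have shown that your ticks match a record, and that record's name needs its own evidence. JN248424.2, for instance, is a complete mitogenome deposited as *I. ricinus* whose 16S matches *I. acuminatus*, a plausible tick on a stoat.

Start by comparing your reads with other *I. ricinus* records. One perfect match among otherwise distant namesakes makes that match suspect.

Next, list the ticks of French mustelids and fetch several independent, voucher-backed 16S sequences for each. Note any gaps, because BLAST cannot suggest a species it lacks. Trim everything to your amplicon, align it, and run a maximum-likelihood tree with bootstraps. Withhold any reference that joins another species or lies far from its own. It might be a real divergent lineage, but it cannot name your ticks until verified.

Finally, key out the females and sequence COI, which draws on different records. Search under synonyms too, including *I. redikorzevi*, proposed for *I. acuminatus*. Make the labels final when morphology and both markers agree, and keep the bodies.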